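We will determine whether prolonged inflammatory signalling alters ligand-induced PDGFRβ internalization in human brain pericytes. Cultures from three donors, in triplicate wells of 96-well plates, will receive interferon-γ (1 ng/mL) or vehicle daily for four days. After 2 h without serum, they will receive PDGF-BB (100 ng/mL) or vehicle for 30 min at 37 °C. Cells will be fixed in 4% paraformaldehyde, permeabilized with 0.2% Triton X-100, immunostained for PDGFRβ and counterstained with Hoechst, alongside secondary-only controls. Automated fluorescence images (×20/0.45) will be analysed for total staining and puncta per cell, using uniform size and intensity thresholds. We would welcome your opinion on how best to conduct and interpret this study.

PDGF-BB drives PDGFRβ into endosomes within minutes, turning diffuse staining into puncta. A ×20 objective cannot distinguish surface clusters from vesicles by depth, but clustered receptors are rapidly endocytosed at 37 °C. After 30 minutes with saturating ligand, bright puncta will be predominantly endosomal, so counting them is a reasonable measure of internalization.

The design is sound. Keep exposures constant, average the triplicates, and compare the PDGF-induced increase in puncta per cell between interferon-γ and vehicle within each donor. Interpret this alongside total staining in unstimulated wells. Fewer induced puncta with unchanged starting receptor would support reduced internalization, whereas a proportional fall in both would suggest less receptor available to internalize.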